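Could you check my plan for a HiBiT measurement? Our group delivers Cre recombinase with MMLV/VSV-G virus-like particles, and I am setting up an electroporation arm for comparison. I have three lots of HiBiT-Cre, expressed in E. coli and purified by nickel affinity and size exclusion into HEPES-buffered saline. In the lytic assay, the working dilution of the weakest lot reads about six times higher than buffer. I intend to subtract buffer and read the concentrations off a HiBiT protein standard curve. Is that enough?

Yes, buffer subtraction and a standard curve suit these samples.

The time to ask for more is when the wells contain virus-like particles. MMLV particles bearing VSV-G can give light in the lytic assay without carrying any tag, and neither buffer nor untransfected conditioned medium shows that contribution. A weak reading from such a preparation has to be judged against matched untagged particles. Your Cre, however, was purified from bacteria into a defined buffer. There are no such particles in it, so the buffer represents what surrounds the tagged protein.

I would run the plate as follows.

1. Dilute the HiBiT standard in the same buffer as the samples, covering the range you expect. Include the same carrier protein throughout, since dilute proteins are easily lost on plastic.
2. Prepare each lot at its working dilution and at two other concentrations, in triplicate. For the weakest lot, go more concentrated so that it sits comfortably within the curve.
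3. Put samples, standards and buffer blanks on one plate. Add the same volume of lytic reagent to each well, mix, and read after the same incubation time.
4. Subtract the mean buffer reading from every sample and standard.
5. Fit the linear part of the curve, interpolate the samples that fall within it, and multiply by their dilution factors.
6. Check that the dilutions of each lot give similar stock concentrations, then report their mean and spread.

A reading six times above buffer is usable as long as your standards bracket it and the blanks are steady. You can set the electroporation amounts from these concentrations, and there is no reason to make control particles for this measurement.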